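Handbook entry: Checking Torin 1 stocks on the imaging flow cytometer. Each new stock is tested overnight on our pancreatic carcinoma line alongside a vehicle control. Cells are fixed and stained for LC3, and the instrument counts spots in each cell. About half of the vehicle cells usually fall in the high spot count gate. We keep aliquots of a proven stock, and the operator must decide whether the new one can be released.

Most operators would require more spots than vehicle. With such a punctate baseline, however, active inhibitor may lower counts within hours by accelerating autophagosome clearance more than formation.

1. Run the proven stock first at your dose and time, because evidence for a fall is narrow and the direction must be measured.
2. Include chloroquine with and without drug, because lysosomal blockade should prevent a fall caused by clearance.
3. Set limits from at least three reference runs. If those show a fall, require a matching, chloroquine-preventable fall, plus phospho-S6 loss to confirm mTOR inhibition.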